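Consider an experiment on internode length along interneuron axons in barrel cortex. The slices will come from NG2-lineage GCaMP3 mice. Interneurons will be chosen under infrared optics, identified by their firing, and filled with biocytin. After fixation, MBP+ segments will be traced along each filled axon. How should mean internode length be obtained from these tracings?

Start from how an observation enters the sample. When oligodendrocytes are picked by live fluorescence in at least one such line, the linear, CC1+/NG2− cells obtained lack myelin basic protein (MBP), so they cannot stand for myelinating cells.

Here, a segment enters because it wraps a filled axon and contains MBP. Oligodendrocyte fluorescence affects neither condition, so no adjustment follows. For n complete internodes, mean length is (L₁ + … + Lₙ)/n. Measure each internode along the axon's path and report that ordinary mean for each neuron.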